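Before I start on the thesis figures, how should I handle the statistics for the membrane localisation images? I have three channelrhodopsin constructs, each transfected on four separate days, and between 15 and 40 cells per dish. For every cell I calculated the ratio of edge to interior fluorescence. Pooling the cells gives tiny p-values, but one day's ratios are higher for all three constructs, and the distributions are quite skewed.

Treat the transfection day as your replicate, so n is four per construct. Cells in one dish share their transfection and imaging conditions, and pooling them makes the p-values far too small.

Take the log of each cell's ratio, which should reduce the skew, then average within each dish to get twelve values. Run a two-way ANOVA with construct and day as factors and no interaction, followed by Tukey's test for the three comparisons. In Prism, use repeated measures one-way ANOVA with each day as a row and sphericity assumed. This compares constructs within days, so keep the high day, as its shared shift is accounted for. Back-transform the differences and report fold changes with 95% confidence intervals and exact p-values.

If a few extreme cells still dominate, use dish medians throughout. A mixed model on the individual log ratios is better if you have missing dishes or want to adjust for expression level. It needs random intercepts for both day and dish, and should otherwise give much the same answer. I'd avoid rank tests, since a two-sided paired Wilcoxon test cannot reach 0.05 with four pairs.

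For the figure, make a SuperPlot. Show the cells as small, faint points coloured by day on a log axis, overlay the dish geometric means as large symbols, and join those from the same day. Give both cell and day counts in the legend, and say that the tests used dish means.

Before running anything, check that you subtracted background and excluded saturated cells consistently, particularly on the high day. Plot ratio against total brightness too, because overexpressing cells often retain protein internally and can make a construct look poorly trafficked.

Expect much larger p-values. If an important comparison remains uncertain, report its interval, or plan a fixed number of extra transfection days, which will help more than extra cells.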